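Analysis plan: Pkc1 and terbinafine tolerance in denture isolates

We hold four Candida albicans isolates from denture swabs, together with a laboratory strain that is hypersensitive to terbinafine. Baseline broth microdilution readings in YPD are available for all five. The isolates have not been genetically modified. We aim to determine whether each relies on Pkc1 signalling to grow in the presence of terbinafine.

Inhibitor selection. Staurosporine will be used, and this choice matters more than any later calculation. The more selective cercosporamide can leave terbinafine activity unchanged even though genetic impairment of Pkc1 increases it. Cercosporamide also reportedly rescues hypersensitive mutants from this drug. Its usefulness with fluconazole and fenpropimorph offers no assurance, despite their shared pathway with terbinafine. Because direct evidence is limited and the mechanism is unproven, we will verify our own pairing.

Dose finding. Each strain will receive staurosporine alone in twofold steps spanning approximately 5 to 1,000 ng/mL. Its working dose will be the highest that retains about 90% of untreated growth. Doses will not be borrowed from fluconazole protocols, which can use around ten times as much as terbinafine protocols.

Measurement. Parallel terbinafine gradients will contain either staurosporine or solvent and will include concentrations that alone inhibit growth by less than half. OD600 will be read after 48 hours at 30°C.

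Calculation. Relative growth equals (well OD − blank) / (matching terbinafine-free OD − blank). The control for combination wells therefore contains staurosporine alone. We will compare the two arms by MIC80, the lowest concentration giving relative growth of 0.20 or less.

Validation. Before a negative result is accepted, the working dose must enhance micafungin. Since this demonstrates only that the inhibitor is active, we will also examine inhibitory terbinafine concentrations for improved growth with staurosporine and test for rescue of the hypersensitive strain. Improved growth will be recorded as antagonism. Rescue will render a negative result uninformative and require a different inhibitor.

Interpretation. A reduced MIC80 will count as support for Pkc1 involvement. Staurosporine acts on many kinases, so definite attribution will await genetic confirmation. Negative results that pass validation will be reported as potentially real. Any change of medium will trigger fresh dose and compatibility checks.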